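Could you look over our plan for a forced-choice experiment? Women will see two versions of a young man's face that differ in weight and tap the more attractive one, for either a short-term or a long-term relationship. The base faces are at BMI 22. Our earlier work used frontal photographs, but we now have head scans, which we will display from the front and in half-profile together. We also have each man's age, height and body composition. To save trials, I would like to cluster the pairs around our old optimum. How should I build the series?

Keep the series wide, because your old optimum belongs to frontal photographs. Men's faces shown in two-view 3D tend to be preferred about one and a half BMI units heavier, so tightly clustered pairs could miss the peak entirely.

1. Base your prediction on two-view 3D data, even from other raters, since changing raters matters far less than changing format. Failing that, add about 1.4 to your photographic optimum. Expect a peak near 22, possibly with no preference for slimming.

2. Make separate fat and muscle series, because BMI mixes the two. Rank the men on each component, controlling for age, height and the other component, and average about ten faces at each extreme. Apply new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype). Use fifteen steps spanning ±4 units.

3. Have the same women judge scans and matched photographs in randomized blocks. Estimate each woman's peak in each format, subtract the photographic peak from the 3D peak, and average the differences. That is your own offset. Add front-only 3D if you want to separate viewpoint from rendering.

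4. Compare each format with 22 before pooling. Otherwise the photographs alone could create an apparently general taste for leanness.

5. Contrast short-term and long-term choices within each format, then test the interaction with format. A contrast can hold steady while the absolute settings move.

6. If the peak falls near the middle of the series, inspect the individual choices and confirm that the women can see the weight differences. Guessing also centers the average chosen weight.

Treat 1.4 as provisional. It rests on adjustment tasks with a few young white male faces in one laboratory, so step 3 is your check for forced choice. Its cause is unknown, and neither format is known to reflect real-life preferences better.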